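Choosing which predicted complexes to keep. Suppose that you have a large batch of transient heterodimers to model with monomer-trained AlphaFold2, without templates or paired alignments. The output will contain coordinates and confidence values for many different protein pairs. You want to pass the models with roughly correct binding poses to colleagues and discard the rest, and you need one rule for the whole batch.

The usual trouble is that a confidence filter lets misplaced chains through. Wrong models are mostly well folded, so whole-model pLDDT tells you little. Switching between pTM, interface pLDDT and interface PAE won't help much, because they perform about equally. Interface energy separates wrong poses from near-native ones better.

To fix the filter, run Rosetta FastRelax on every model, constraining backbone and side chains to their starting coordinates with ramping off. Include input side chains, -ex1 and -ex2 rotamers, hydrogen optimisation and His/Asn/Gln flips. Run InterfaceAnalyzer with REF15, and list the models by cross-interface binding energy, most negative first. A first cutoff to try is −16 Rosetta units or lower.

Because results differ between labs, confirm the improvement on 20–30 similar complexes of known structure, modelled your way and graded by CAPRI criteria. Compare ROC AUCs for energy, interface area, interface pLDDT and pTM, bootstrapping by complex, and test the cutoff there too. Adopt the energy filter unless one of the simpler scores clearly matches it.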